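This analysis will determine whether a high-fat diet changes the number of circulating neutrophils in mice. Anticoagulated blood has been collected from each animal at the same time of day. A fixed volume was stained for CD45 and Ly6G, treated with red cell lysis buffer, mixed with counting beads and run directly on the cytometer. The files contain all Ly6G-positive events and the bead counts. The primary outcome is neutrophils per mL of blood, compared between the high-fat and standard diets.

A hasty report that adjusted these counts upward for platelet-related losses would overstate neutrophil numbers. Such losses arise when mouse blood undergoes negative selection, which probably discards platelet-bearing neutrophils, and donor platelet depletion can then improve yield. Our samples went straight to the cytometer without selection, so neutrophils are counted whether or not they carry platelets.

We will therefore use the standard calculation: divide neutrophil events by bead events, multiply by beads added, and divide by blood volume. We will report the difference between diets with its 95% confidence interval.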